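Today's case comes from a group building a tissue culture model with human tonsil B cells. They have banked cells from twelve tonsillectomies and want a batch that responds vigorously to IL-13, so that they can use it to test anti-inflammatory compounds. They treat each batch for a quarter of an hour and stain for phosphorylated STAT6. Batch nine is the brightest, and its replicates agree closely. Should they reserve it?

Consider where that fluorescence comes from. IL-13 binds its receptor, associated kinases phosphorylate STAT6, and the antibody reports the total. But humans also make a truncated IL-13Rα1, in amounts that differ between people. It contributes to that early signal while interfering with the gene expression that should follow. So batch nine could be bright today and do very little tomorrow, and more replicates would never tell you.

What should they do? Split the purified B cells from every batch into two cultures, and give one 20 ng/mL IL-13. A day later, gate on live CD19-positive cells and find the percentage bearing CD23. Subtract the untreated percentage from the treated one, and choose batches on that difference. Notice that both cultures have spent the same time in the incubator. That matters because CD23 present at isolation fades in culture.

Keep the phosphorylation data, since a bright batch with little induction suggests a downstream block. And because the donor evidence is limited, try several doses at 24 and 48 hours to see how tonsil cells behave.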